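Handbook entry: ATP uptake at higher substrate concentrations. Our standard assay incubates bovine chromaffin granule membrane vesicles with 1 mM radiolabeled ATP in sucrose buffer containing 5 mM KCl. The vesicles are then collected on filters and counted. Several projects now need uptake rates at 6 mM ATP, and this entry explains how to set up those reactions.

1. Do not carry over the 5 mM KCl. Uptake rises and then falls with chloride, and the optimum climbs with ATP, so the standard buffer can leave transport underactivated.
2. At 6 mM ATP, test 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM total chloride. Expect a peak around 10 to 20 mM, but confirm it in your preparation.
3. Use magnesium acetate and balance salts with potassium gluconate, because about 3 mM sulfate or phosphate halves uptake.
4. Hold ATP steady with creatine phosphate and creatine kinase. Little accumulates without regeneration, and the pyruvate kinase alternative requires phosphoenolpyruvate, which halves uptake at about 20 µM.
5. Subtract a matched concanamycin blank at each point, since roughly 40% of the signal can be independent of the proton pump.
6. If uptake collapses at high chloride, lower the chloride. Most of the membrane potential survives there, as you can check with oxonol V, so nigericin will not help.
7. Work at the peak, and titrate again whenever ATP changes.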